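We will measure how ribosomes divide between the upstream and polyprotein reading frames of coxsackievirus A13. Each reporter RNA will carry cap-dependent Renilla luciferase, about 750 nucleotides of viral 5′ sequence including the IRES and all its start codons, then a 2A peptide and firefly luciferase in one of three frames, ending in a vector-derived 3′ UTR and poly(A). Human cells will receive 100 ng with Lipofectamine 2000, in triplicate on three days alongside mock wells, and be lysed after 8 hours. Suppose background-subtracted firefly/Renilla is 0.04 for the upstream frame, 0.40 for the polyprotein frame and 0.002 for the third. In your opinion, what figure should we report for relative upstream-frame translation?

These reporters end in a vector 3′ UTR, and the enteroviral 3′ end can influence IRES activity. To change this comparison, though, it would have to alter which start codon a recruited ribosome chooses. That choice depends mainly on AUG context, spacing and local structure, all of which are retained in the 750 viral nucleotides. An effect on overall recruitment would be shared by the three constructs and cancel in their ratio, so the substitution is no reason to adjust the result.

The remaining design supports a direct comparison. Renilla corrects for RNA delivery, and the 2A peptide releases essentially the same firefly enzyme from each frame. The upstream signal is twenty times that of the third frame, placing it well above that baseline.

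Report upstream-frame translation in this reporter as about 10% of polyprotein-frame translation (0.04/0.40), equivalent to about 9% of the two frames combined. Calculate the ratio for each day, give the mean and spread across the three days, and show the third frame alongside at 0.5%.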